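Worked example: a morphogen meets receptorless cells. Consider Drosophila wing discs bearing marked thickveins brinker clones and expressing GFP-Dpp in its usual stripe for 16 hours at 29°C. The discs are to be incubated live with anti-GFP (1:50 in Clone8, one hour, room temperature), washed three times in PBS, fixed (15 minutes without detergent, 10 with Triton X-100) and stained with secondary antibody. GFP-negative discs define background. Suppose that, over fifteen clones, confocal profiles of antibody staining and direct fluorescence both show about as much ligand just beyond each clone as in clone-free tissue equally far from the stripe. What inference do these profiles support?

I am comparing ligand that has met a receptorless patch with ligand that has travelled equally far through normal cells. If Thickveins had to carry Dpp from cell to cell, I would expect a shadow behind the patch. What else differs between those paths, or could erase a shadow?

My first concern is the live incubation. An hour at room temperature allows some ligand movement and antibody uptake, so I wouldn't call the stain strictly extracellular. Labelling errors might not cancel inside a clone, where uptake and tissue shape could differ. Just beyond it, however, I am comparing receptor-bearing cells with other receptor-bearing cells in the same bath, so they should largely cancel. Direct fluorescence also agrees, which argues against selective labelling. It does share the incubation, so it cannot independently exclude redistribution. But to hide a real block, the antibody would have to refill the depleted region to about the normal level, in both accessible and total ligand, behind fifteen clones. Binding a bulky antibody is more likely to slow or trap Dpp, so I find that implausible.

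The other difference is geometry, since ligand can arrive around a clone's sides. That could fill the shadow of a clone only a few cells wide. With a gradient decaying over roughly 20 μm, though, an impassable clone of comparable width should leave a clear deficit immediately behind its centre. All the clones would have to be narrow for detours to explain the result. I would give most weight to the broadest, where the same profiles also show whether ligand is present over the mutant cells.

I therefore read the profiles as supporting Dpp spread across cells lacking Thickveins, and as evidence against Thickveins-mediated transcytosis being required for transport. They fit extracellular diffusion, although they do not establish that mechanism or exclude transport involving other binding partners.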